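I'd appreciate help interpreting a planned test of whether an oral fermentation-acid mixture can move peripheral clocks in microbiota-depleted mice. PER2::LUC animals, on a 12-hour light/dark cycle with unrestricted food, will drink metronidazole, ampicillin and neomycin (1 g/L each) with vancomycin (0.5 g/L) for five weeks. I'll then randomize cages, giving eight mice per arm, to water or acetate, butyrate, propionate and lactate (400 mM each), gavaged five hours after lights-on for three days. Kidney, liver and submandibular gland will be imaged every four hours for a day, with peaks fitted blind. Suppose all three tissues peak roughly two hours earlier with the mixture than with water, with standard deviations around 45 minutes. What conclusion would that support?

The camera records light that depends on PER2::LUC abundance, but also on luciferin delivery, oxygen and ATP, so I first wonder whether the mixture could change brightness without moving a clock. In that case I'd expect either a rescaled curve with the same peak or a distortion just after dosing. With six time points, one aberrant reading would need to be off by roughly one and a half times the rhythm's amplitude to move the fit two hours. That seems unlikely across three tissues, and should be obvious in the raw curves.

Could five weeks of antibiotics shift the baseline? It could, but both arms share that history and are randomized afterwards, so it wouldn't create the difference between them.

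I also notice that the mixture totals 1.6 M, a substantial osmotic and salt or acid load that water doesn't match. That could contribute through stress hormones or altered feeding. It would still be a real clock shift caused by the mixture, so it limits what I can say about mechanism. Attributing the effect specifically to fermentation-acid signalling would need a control matched for osmolarity, sodium and pH.

With a difference well over twice the standard deviation, I'd conclude that three daily doses of this mixture, given five hours after lights-on, advance kidney, liver and submandibular PER2 rhythms by about two hours relative to water in antibiotic-treated mice. That answers your question, while leaving open whether the action is direct or occurs at natural gut concentrations.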